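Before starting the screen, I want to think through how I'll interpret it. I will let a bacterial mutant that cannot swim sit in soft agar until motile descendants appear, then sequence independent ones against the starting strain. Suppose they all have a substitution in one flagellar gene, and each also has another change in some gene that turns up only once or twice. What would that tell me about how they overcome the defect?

I need to take several independent wild-type colonies through the same agar, pick their edges the same way, and sequence that flagellar gene first. Until then, its recurrence could mean either suppression or adaptation to my plates. Listeria monocytogenes EGD-e gives just this pattern with an rsbX deletion, and its recurrent gene, fliM, also mutates in selected wild type. I have to check whether my organism behaves similarly.

New mutations anywhere in that gene in my controls would mean that recurrence doesn't require the defect. I would lower its rank but keep it, because it might help both strains and still suppress. A few clean controls would lean only weakly the other way.

The rare hits could be the real answer. With genomes from the controls and both parents for comparison, I'll group those hits by pathway, include large deletions, and ask whether they would counteract the defect.

Then I'll remake one such change and the flagellar change, separately and combined, in the unselected mutant, and put the flagellar change into wild type. I'll credit whichever restores the mutant's swimming before spontaneous escapers can appear.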